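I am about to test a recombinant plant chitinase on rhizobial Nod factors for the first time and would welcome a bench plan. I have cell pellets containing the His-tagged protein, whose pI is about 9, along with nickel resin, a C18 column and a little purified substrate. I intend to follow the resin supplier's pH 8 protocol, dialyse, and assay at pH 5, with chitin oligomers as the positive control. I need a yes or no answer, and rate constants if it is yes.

A "no" from that design would be unreliable. An enzyme prepared and assayed that way may pass the chitin control and still fail to show its real activity on Nod factors. What matters most is to extract further from the pI, add glycerol and neutralise at once, and assay fresh at pH 7. Their separate contributions are unknown, so do all three.

Start with a rehearsal on blank elution buffer mixed with an equal volume of glycerol. Find how much 500 mM sodium acetate, pH 4.0, takes it to pH 7.0, expecting roughly 0.47 volumes.

Break the cells cold at pH 7.5 in 50 mM sodium phosphate and 300 mM NaCl. Include 10 mM imidazole for lysis, 20 mM for washing and 600 mM for elution, correcting the pH back to 7.5. Elute with 1.5 resin volumes and immediately add the glycerol and acetate as rehearsed. Quantify on a gel with BSA standards and proceed directly. Strong dilution makes removing the imidazole unnecessary.

Each 100 µL reaction needs 0.25 µg/mL enzyme, 60 µM Nod factor, 10 µg/mL BSA and 0.5% DMSO in 25 mM potassium phosphate, pH 7.0. Treat an empty-vector preparation identically. After 12 hours at 37 °C, stop with one volume of n-butanol. Dry the top layer, dissolve it in a little DMSO and separate on C18 with 35% acetonitrile containing 40 mM ammonium acetate. Verify products such as lipodisaccharides by mass spectrometry.

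The evidence covers one enzyme, so yours may prefer other conditions. Before answering no, run pH 5, 6 and 7 side by side from one fresh preparation, increase the enzyme while controlling for imidazole carryover, and offer other Nod factors, since some resist particular enzymes.

For constants, use incubations that consume less than 25% of the substrate. Fit v = Vmax[S]/(Km + [S]) and divide Vmax by the molar enzyme concentration to obtain kcat. Expect considerable scatter, and repeat with three separate purifications.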